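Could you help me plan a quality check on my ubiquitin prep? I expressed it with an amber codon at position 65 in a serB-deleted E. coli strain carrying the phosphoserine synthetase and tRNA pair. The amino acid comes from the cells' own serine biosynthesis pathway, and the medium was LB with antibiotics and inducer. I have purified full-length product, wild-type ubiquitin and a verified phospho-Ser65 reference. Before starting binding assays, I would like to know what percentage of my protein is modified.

Run a Phos-tag gel long enough to separate your wild-type and phospho-Ser65 references cleanly, because that gap is what your measurement depends on. Choose an acrylamide percentage suited to such a small protein, and load the prep between them.

A deliberately brief run is called for when a protein contains the CH2 phosphonate analog of phosphoserine. That form can lag far behind the others and turn diffuse while you wait for them to resolve. Your cells make ordinary phosphoserine and received no analog, so there is no such band to protect. Stopping early could simply merge the two species you want to measure.

Go ahead with the normal protocol. Stain the gel, measure both bands within the linear range, and report 100 × shifted / (shifted + unshifted). Check on regular SDS-PAGE that the prep gives a single band. Then confirm phosphoserine at position 65 by tandem mass spectrometry. Include serine and glutamine in the search, since phosphate loss and amber readthrough can both contribute unshifted protein.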